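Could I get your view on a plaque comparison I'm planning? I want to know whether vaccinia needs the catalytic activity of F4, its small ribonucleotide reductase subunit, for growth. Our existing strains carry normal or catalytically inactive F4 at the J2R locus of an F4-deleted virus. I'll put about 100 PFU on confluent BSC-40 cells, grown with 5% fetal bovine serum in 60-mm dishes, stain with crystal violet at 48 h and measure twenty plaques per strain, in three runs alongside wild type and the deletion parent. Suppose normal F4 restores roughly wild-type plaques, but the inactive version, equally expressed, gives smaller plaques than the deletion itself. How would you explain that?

Plaque diameter reflects successive rounds of replication and spread, so smaller plaques indicate a cost beyond simply lacking F4. The deletion virus can still draw on the host's ribonucleotide reductase. An inactive small subunit that still binds large subunits could trap them in unproductive complexes, reducing that remaining supply.

The main alternative is that insertion at J2R also removes viral thymidine kinase, which the deletion parent presumably retains. Rescue by normal F4 shows that the insertion is tolerated when reductase activity is ample, but salvage might matter more without it. If inactive F4 were wholly inert, its plaques would match those of a virus lacking both F4 and J2R. To explain the result, thymidine salvage would therefore have to support a substantial part of the deletion virus's growth. That seems unlikely, because medium with 5% serum supplies little thymidine, and salvaging it provides dTTP without replacing the other three nucleotides that a reductase shortage also limits. Equal expression and successful rescue likewise argue against a general burden from making the protein.

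The likeliest explanation is a dominant-negative effect, in which inactive F4 competes with host small subunits for host, and possibly viral, large subunits. F4 catalysis is thus needed for efficient growth in these cells, although the deletion's plaques show that it is not absolutely essential. Co-immunoprecipitation with the large subunits would test the proposed binding, and an F4-deleted control with an empty J2R insertion would measure any smaller contribution from thymidine kinase loss.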